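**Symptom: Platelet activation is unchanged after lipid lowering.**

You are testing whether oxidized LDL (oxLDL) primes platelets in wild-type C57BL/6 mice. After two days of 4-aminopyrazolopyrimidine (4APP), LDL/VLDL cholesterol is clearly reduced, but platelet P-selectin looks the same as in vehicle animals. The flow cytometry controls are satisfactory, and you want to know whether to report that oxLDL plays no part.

Measure oxLDL per mL of plasma before drawing any conclusion. Use fresh samples protected with EDTA and antioxidants, and load equal volumes for E06 (oxidized phospholipid) and apolipoprotein B immunoassays. Run native and oxidized LDL standards. Accept depletion only when the decrease exceeds both assay noise and variation between vehicle mice.

**Likely cause:** The platelets may have seen the usual amount of oxLDL. A twofold drop in LDL can coincide with a nearly twofold rise in its oxidation. Cholesterol shows only that the drug acted.

**Confirmation:** Purify LDL by gel filtration, pooling if needed, and assay hydroperoxides at equal protein. Multiply the treated-to-vehicle oxidation ratio by the corresponding LDL ratio. A product near 1 indicates no depletion.

**Remedy:** Limit oxidation too. Nox2-deficient mice have less oxLDL, but the deficiency has other effects, so test 4APP against vehicle within each genotype and repeat the plasma measurement.

**Limits:** This pattern rests on little evidence and has not been established for platelet outcomes. Recheck it whenever the model or dosing changes.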